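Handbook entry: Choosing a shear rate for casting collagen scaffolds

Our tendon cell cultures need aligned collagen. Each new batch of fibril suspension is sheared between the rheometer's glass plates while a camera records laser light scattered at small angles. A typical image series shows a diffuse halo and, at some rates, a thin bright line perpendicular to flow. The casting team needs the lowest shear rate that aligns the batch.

Taking the line's first appearance as the threshold could mean casting unaligned scaffolds, because glass or optics can produce that line, even between crossed polarizers.

1. Image the empty cell with unchanged optical settings to isolate the instrument's contribution.
2. Repeat at several lower-plate rotations, since one position can look deceptively clean.
3. If lines appear, clean and remeasure, because dirt may be responsible.
4. Exclude persistently affected sectors identically throughout, since subtracting one blank cannot correct an angle-dependent artifact.
5. Choose the rate from the remaining azimuthal intensity, confirming fibril alignment separately by birefringence.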